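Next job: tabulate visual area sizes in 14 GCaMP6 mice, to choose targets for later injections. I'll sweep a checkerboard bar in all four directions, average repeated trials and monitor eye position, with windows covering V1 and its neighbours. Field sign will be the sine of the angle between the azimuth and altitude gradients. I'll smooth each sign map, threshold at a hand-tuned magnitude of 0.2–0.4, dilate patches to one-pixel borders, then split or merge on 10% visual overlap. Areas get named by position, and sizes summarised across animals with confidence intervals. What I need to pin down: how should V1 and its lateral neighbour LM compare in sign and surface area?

Field sign responds to the handedness of the mapping from visual space onto cortex, not to response strength. Across the V1/LM border, azimuth reverses near the vertical meridian while altitude continues in broadly the same direction, so the sine changes sign. If there were no separate mirrored map, V1's sign would continue laterally or dissolve into patches that vary between trial subsets. Smoothed noise can resemble small areas, but would not produce an orderly map in the same position in 14 mice.

The hand-tuned threshold could in principle shape the result. However, well-mapped cortex has roughly perpendicular gradients, giving sign magnitudes well above 0.2 to 0.4. Changing the threshold within that range mostly trims the transition zones, which dilation then refills, and it cannot reverse a sign. It may alter small, weak patches or LM's outer edge, but erasing the size difference would require a severalfold error.

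Incomplete coverage could also hide real cortex, because regions representing unstimulated visual space yield no reliable phase. The measured areas may therefore fall below their anatomical sizes. With the windows covering both areas, this should change the absolute numbers and the ratio somewhat, but not the ranking.

V1 and LM should have opposite field signs, with V1 clearly larger. In the usual convention, V1 is negative (mirror image) and LM positive (non-mirror image), although swapping the gradient order or flipping an image axis reverses both. As rough estimates, V1 should cover 3 to 5 mm² and LM 0.5 to 1 mm², a difference of around fourfold to sixfold. The planned table should capture this reliably, and injections are best aimed at patch centres in each animal's own map, registered to its surface vessels.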